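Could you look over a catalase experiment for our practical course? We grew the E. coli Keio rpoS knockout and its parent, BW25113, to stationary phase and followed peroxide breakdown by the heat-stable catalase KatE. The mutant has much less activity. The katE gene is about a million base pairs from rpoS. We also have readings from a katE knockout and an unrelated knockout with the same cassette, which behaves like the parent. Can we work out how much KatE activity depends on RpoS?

Yes, use the strains you have. A library knockout misleads when the DNA removed between its primers' homology arms includes part of a neighboring target or its promoter, and then it needs rebuilding. Your genes are a million base pairs apart, so replacing rpoS cannot have clipped katE.

Normalize the rates to total protein and calculate (parent − rpoS knockout) / (parent − katE knockout), assuming similar background activity across the strains. Report that as the RpoS-dependent fraction in stationary phase, with uncertainty estimated from independent cultures.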